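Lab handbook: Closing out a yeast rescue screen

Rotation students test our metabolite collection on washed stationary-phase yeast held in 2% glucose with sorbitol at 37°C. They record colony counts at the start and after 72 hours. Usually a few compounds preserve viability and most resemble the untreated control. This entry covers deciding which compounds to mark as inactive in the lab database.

These negatives arise both from ineffective compounds and from useful ones whose protection is hidden by excess glucose. Killing can level off near 10 mM, while 2% (110 mM) can conceal around three logs of rescue.

1. Titrate untreated cells at 0, 2, 4, 6, 8, 10, 20 and 110 mM, holding age, density, temperature and duration constant. The threshold is not established across strains.
2. Select the lowest dose on the killing plateau, since equally lethal doses are not equally rescuable. Check that colonies remain countable, because the detection limit can mimic a plateau.
3. Retest there and at 110 mM glucose. Use compounds at about 1, 10 and 110 mM, since weak protectors may need the most. Keep arginine to 1–10 mM because it inhibits growth, and include glucose-free controls to reveal toxicity.
4. Calculate S = final CFU / initial CFU from colony-forming units. Compare log10(S_treated / S_untreated) between glucose doses, with confidence intervals, to identify dose-dependent protection.
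5. Confirm that glucose remains in low-dose supernatants, because exhaustion could imitate rescue.
6. Mark a compound inactive under these conditions only if it fails at both doses. Record the intervals, since modest protection may go undetected.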